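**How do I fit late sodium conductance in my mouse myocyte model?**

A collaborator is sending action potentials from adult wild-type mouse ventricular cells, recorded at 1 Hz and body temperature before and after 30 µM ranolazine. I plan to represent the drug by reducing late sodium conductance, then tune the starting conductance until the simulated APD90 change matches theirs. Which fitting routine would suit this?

A drug-induced APD90 change combines effects on every current the drug touches. In mouse cells, that ranolazine dose produces net prolongation while inhibiting late current, even with virtually no IKr to block. Any routine would force those unidentified effects into your sodium parameter, probably driving it toward zero.

Request paired recordings with 10 µM eleclazine, vehicle controls and voltage-clamp measurements of fractional block. Fix the simulated block at that fraction, then fit conductance by least squares. This more selective drug should shorten even wild-type APD90, though evidence is slim, so inspect the traces first.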